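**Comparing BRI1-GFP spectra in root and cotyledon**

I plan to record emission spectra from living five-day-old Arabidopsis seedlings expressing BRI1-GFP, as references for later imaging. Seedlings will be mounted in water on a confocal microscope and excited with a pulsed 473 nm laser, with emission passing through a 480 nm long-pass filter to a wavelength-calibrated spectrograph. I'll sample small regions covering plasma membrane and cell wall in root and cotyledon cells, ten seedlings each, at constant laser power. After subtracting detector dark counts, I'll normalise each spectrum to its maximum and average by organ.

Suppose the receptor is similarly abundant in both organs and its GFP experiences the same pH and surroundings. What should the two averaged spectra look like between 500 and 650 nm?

If the GFP is in the same state in both organs, its own emission should be the same, with a peak near 510 nm, a shoulder near 540 nm and little left beyond 600 nm. Suppose, though, that my references later gave wrong answers despite good wavelength calibration, steady power and proper dark subtraction. Working backwards, I would reach the step where I treated all the collected light as GFP. Dark counts describe the detector, so subtracting them leaves the tissue's fluorescence untouched.

How much could that contribute? My regions deliberately include wall, which cannot be optically separated from the membrane, and blue light excites broad green-to-yellow emission from wall and other tissue constituents. Cotyledons also have a cuticle and chloroplasts. Chlorophyll peaks near 680 nm, outside my window, but its short-wavelength edge can appear towards 650 nm. Young roots have almost no chlorophyll and generally less background.

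With a very bright label I could neglect this, but BRI1-GFP is a modestly abundant receptor in a thin membrane. A background of only about a tenth of the GFP peak would already rival or exceed the GFP tail around 600 nm, and that seems quite likely here. Normalising to the maximum cannot remove a difference in shape, and averaging only makes it more reproducible.

I therefore expect both spectra to show the GFP peak near 510 nm, but I do not expect them to coincide. The root should lie closer to pure GFP, while the cotyledon will probably be broader, with a raised yellow-to-red tail and possibly an upturn near 650 nm. That would reflect different backgrounds even though the GFP is identical. To obtain usable references, I would record matching regions of untransformed seedlings at the same settings, then subtract or unmix each organ's background before normalising. The corrected spectra should then agree.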